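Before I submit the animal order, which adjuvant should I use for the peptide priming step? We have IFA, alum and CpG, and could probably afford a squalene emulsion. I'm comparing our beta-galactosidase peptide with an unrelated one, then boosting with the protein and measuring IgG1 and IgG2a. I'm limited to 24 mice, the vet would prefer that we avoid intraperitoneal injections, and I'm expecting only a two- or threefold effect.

I'd use IFA, given subcutaneously at the tail base. It primes CD4 cells against short peptides reliably, avoids the intraperitoneal route, and won't push the response toward IgG2a as CpG would.

Give 50 µg of peptide in 100 µL of a 1:1 emulsion, split over two sites, after checking that a drop holds together on water. Three to four weeks later, boost everyone at a separate site with a modest protein dose, around 10 µg, since a strong boost can hide a small priming effect. Bleed beforehand and on days 7, 14 and 28, choosing your primary time point in advance.

The alternatives each have a place:

- Add 10 to 20 µg of CpG to the IFA if the peptide is known to be weak or IgG2a matters most, accepting the Th1 bias.
- Use squalene emulsion with CpG if the vet objects to IFA nodules. It is gentler, but plan on two priming doses two weeks apart.
- Keep alum for the boost if soluble protein proves too weak. Many short peptides adsorb poorly, and it favors IgG1.

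I'd assign eight mice to specific peptide, eight to unrelated peptide in the same adjuvant, and eight to adjuvant alone before the boost. An unrelated peptide can itself lower the later response by as much as the effect you expect, though how often is unknown. Adjuvant alone tells you whether your peptide raised the response or the control lowered it, so claim enhancement only if you beat both groups. Assuming a standard deviation of 0.3 log, eight per group gives about 80% power for a threefold difference, less after correcting for multiple comparisons, so you could miss a twofold effect. Even twelve per group only gets you to about 2.3-fold. Use one sex and age, mix treatments within cages, and interpolate titers against a pooled serum standard to reduce scatter.

Before ordering, check that your peptide is a class II epitope for the strain, because several familiar beta-galactosidase peptides are CD8 epitopes. Choose BALB/c females of six to eight weeks if it fits. C57BL/6 mice make IgG2c instead of IgG2a and need a different detection antibody.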